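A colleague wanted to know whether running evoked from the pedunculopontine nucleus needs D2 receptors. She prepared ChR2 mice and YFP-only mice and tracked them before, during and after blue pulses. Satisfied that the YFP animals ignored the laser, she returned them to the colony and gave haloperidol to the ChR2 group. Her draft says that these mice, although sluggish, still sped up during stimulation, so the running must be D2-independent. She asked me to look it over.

That conclusion credits ChR2 with a rise that light delivery alone might produce. Mice that ignore a laser when drug-free can respond to it when drugged, making a blocked effect look intact. Neither her earlier YFP sessions nor her laser-off periods could reveal this.

I recommended bringing the YFP mice back. Both groups need haloperidol and vehicle sessions, counterbalanced with a washout, with matching power, timing and previous laser exposure. For each session, she should subtract baseline distance per minute from the light-on value, avoiding percentages because haloperidol shrinks the denominator.

She should first compare the YFP changes between treatments. The evidence for this artefact comes from one raclopride dose in one setup, so its size here needs measuring. Next she should calculate S, the mean ChR2 change minus the mean YFP change, with a confidence interval for each treatment. Survival requires a reliably positive S(haloperidol), while S(haloperidol) − S(vehicle) tests attenuation.

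Until then, her draft can say only that locomotion rose and that a nonspecific response to light cannot be excluded.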